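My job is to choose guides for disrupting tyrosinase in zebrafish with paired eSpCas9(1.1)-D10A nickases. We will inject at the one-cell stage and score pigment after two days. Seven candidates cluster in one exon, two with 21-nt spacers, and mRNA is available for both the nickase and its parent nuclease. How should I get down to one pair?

Injecting guides singly with the nuclease would be easy, but it would judge them by an outcome that takes more than I need. Such outcomes undercount whatever succeeds only at the essential part. Newcastle disease vaccine vectors, for instance, read falsely low on cells that become infected without looking damaged.

For me, the essential part is a nick, and the additional demand is cutting the second strand. In plasmid-transfected human cells, guides that are poor with this nuclease can pair well with its nickase, even with extended or shortened spacers. Perhaps weak RuvC cutting stops mattering, or perhaps the partner makes up the difference. That evidence covers few targets, so in embryos I can only suspect that a nuclease shortlist would lose good guides.

That is reason enough to reject none on nuclease activity or length. I'll list opposite-strand, PAM-out pairs within roughly 100 bp and inject each with nickase mRNA into three independent clutches, holding total RNA constant and including single-guide and non-targeting controls. Nuclease injections alongside should show whether weak cutters turn up in good pairs here too. I'll choose on the pairs' pigment loss, then confirm by sequencing across both nicks.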